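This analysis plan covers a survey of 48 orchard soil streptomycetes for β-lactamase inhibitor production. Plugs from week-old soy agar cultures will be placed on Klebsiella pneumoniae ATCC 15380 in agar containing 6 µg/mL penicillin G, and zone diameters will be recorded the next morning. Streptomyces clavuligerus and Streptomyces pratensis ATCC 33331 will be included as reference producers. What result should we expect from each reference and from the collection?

We expect a clear zone from S. clavuligerus, whose clavulanic acid is detected at 6 µg/mL. We expect little or none from S. pratensis, although it does inhibit β-lactamase. Its soy agar plugs give zones mainly at 60 µg/mL. Any orchard isolate that behaves similarly could be missed while the S. clavuligerus control passes, though this collection may contain none.

We will therefore amend the design so that each culture supplies plugs for matched plates at 0, 6 and 60 µg/mL penicillin G. A run will count only if the lawn is even at 60 and sterile plugs give no zone.

Isolates with no zone at 0 and a zone at 6 will be classed as candidates detected by the usual dose. Those with a zone only at 60 will be classed as additional candidates. Clearing at 0 will be recorded as antibacterial activity, with inhibitor status unresolved. Isolates blank on all three plates will be reported as "not detected on soy agar at seven days." All candidates will proceed to a cell-free nitrocefin test of their methanol extracts, with methanol alone as the control.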